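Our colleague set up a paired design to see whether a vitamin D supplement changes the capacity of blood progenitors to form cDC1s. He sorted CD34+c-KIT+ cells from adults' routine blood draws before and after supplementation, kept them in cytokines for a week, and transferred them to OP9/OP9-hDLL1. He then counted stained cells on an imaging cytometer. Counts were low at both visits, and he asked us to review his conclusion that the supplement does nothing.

These counts cannot settle the question, because the culture may have limited both samples. Without mobilization, adult progenitors often do poorly in feeder-free cytokines and on purely OP9 layers. He should repeat it, seeding sorted cells immediately, with FLT3L-based cytokines, onto three parts irradiated human bone marrow mesenchymal stromal cells to one part irradiated OP9-hDLL1. Within three weeks, growth can reach about 100-fold, an order of magnitude above OP9/OP9-hDLL1, with cDC1-like cells better represented. Not every laboratory finds this stroma necessary, so he should first split a spare sample between the two layers.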